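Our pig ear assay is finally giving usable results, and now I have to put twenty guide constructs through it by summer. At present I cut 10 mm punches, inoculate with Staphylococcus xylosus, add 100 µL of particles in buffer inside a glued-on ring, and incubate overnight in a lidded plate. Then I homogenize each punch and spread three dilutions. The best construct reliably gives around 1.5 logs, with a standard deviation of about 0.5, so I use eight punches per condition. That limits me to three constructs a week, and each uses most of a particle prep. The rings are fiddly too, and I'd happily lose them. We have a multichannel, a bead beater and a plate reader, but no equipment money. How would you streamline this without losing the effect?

I'd screen in broth, shrink the skin assay and spot-plate the counts. Be careful about losing the rings, though, because the pool of liquid they hold is probably why your assay works. The bacteria likely need to stay hydrated to express the nuclease and guide, so any replacement should keep the skin moist for hours after adsorption.

First, compare all twenty constructs in the plate reader at matched titers and three or four doses, using small preps. Confirm killing with spot counts and take the best six or so to skin.

To replace the rings, seat 6 mm punches snugly in a 96-well plate, inoculate the centers and cover with 35 to 40 µL of particles. Seal and incubate in a humid box. This roughly preserves your dose per area, but liquid can reach the cut edges, where bacteria grow differently. The same dose in a preservative-free hydrogel should stay both in place and moist, but check that the gel harms neither your particles nor your strain. Compare both formats once against rings, using your best construct and a non-targeting control in each. If neither matches, use cloning cylinders seated with silicone grease, which avoids gluing.

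Use four punches per construct, spread across ears, with both controls in every run. That detects about 1.2 logs with 80% power and uses a fifth of the particles, although it won't rank close competitors.

Bead-beat the punches in batches after checking recovery against your current method, dilute with the multichannel and plate 10 µL spots. Keep samples cold and dilute promptly to limit further killing. Finally, confirm the best two or three in your original eight-punch assay. Allow about five weeks altogether.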